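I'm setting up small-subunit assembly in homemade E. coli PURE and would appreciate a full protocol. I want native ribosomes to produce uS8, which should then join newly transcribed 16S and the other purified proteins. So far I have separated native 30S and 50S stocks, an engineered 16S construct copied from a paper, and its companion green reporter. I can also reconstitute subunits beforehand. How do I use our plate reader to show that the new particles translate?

Establish that native ribosomes ignore your reporter before trusting any rise in fluorescence. Particles made from unmodified parts are weak, so a little native translation can inflate or hide their signal. They themselves are free to read other messages.

1. Test the published Shine–Dalgarno (SD) reporter and a normal reporter with native and engineered subunits separately, including a blank without 16S. Leak differs between labs for unknown reasons, from undetectable to roughly 10%, so use your own leader and ribosomes.

2. Calculate leak = native output on the candidate / native output on the normal reporter. Calculate discrimination = engineered output on the candidate / native output on the candidate.

3. If the pair leaks, one option is to give the reporter the pyrimidine-rich complement of the standard strong SD and to complement the 16S anti-SD. Check antiparallel pairing and preserve spacing to the start codon. The reporter then resembles the native anti-SD and should bind it poorly. Leak can fall to background, near 2%, but that figure rests on limited evidence, and some cytosine-rich sites translate well. Repeat steps 1 and 2.

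4. Select for low leak and high discrimination, even if another pair is brighter. Keep a normal SD on the uS8 gene.

5. Keep native 30S scarce at 0.03 µM, with 0.3 µM 50S and 0.5 µM of each supplied protein. Include purified bS1, on which the complemented pair depends strongly. Use templates at 20 nM for 16S, 2 nM for the reporter and 4 nM for uS8.

6. Make uS8 for two hours before starting rRNA transcription. It binds early, and late delivery gives almost no active particles.

7. Read fluorescence for four hours at 37 °C. The complete mixture minus the 16S template should give background.

8. Compare reactions with and without the uS8 template. Extra templates can depress output through competition, and if you move on to other proteins, remember that several are dispensable.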